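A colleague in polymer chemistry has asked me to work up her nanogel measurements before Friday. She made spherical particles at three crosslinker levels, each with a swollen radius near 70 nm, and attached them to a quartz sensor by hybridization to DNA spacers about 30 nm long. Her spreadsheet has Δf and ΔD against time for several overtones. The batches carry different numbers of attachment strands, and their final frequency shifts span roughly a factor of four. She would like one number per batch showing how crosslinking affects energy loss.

Which number would stay the same if she ran one batch at two loadings? It would not be ΔD/|Δf|. Spheres held on spacers remain hydrodynamically coupled down to very low coverage, giving a dissipation that goes roughly as coverage^0.85 and a frequency shift that goes linearly. Her fourfold spread could move the ratio by about 20% with no help from crosslinking. A zero-loading intercept, which I would use for directly adsorbed spheres, cannot rescue it, because a curve following |Δf|^−0.15 never settles.

So I should fit ΔD = a|Δf|^β and give her a. I do not know how well 0.85 carries over to porous gels, which makes checking the exponent part of the job.

1. I will pick the overtone nearest 35 MHz, apply one frequency normalization, and ask her to confirm that buffer and spacer never changed.
2. I will set both channels to zero just ahead of particle attachment, as offsets would corrupt the slope.
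3. I will keep the rising part of each run, from safely above noise and drift to the plateau, and average it in bins of log |Δf| to avoid overweighting the end.
4. I will regress log ΔD on log |Δf| run by run, looking for straightness and a slope around 0.85.
5. I will adopt 0.85 throughout, or another value if all batches support it. Averaging ln ΔD − β ln |Δf| and exponentiating then gives a.
6. I will make sure ΔD/|Δf|^β runs horizontally and that refitting only the overlapping range returns the same a.

Should the slope vary with crosslinking, she gets ΔD at a single common frequency shift instead. Otherwise she gets three prefactors, labeled with exponent, units and range. I must tell her that they rank dissipation at equal frequency shift for this size, spacer and medium, and cannot be quoted as gel moduli.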